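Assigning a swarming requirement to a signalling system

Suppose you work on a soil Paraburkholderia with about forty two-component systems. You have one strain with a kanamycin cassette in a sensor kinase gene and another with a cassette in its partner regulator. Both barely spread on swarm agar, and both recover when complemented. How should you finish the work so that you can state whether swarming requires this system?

The usual approach takes matching mutants and rescue as proof. However, each knockout may leave an unpartnered protein as well as removing a function, and complementation reverses both changes. In one Burkholderia system, either cassette mutant swarms poorly while the double swarms vigorously. Treat that as a risk for your pair.

1. Build two independent isolates of the double mutant, since disagreement can expose a secondary mutation.
2. Decide beforehand what size of defect matters, so that "normal" has a definition.
3. Plate the doubles beside both singles and the parent. Measure before any swarm reaches the rim, because full plates hide differences.
4. Call the double normal only if its confidence interval excludes your chosen defect. If results are intermediate or isolates disagree, add replicates and look for secondary mutations.
5. If the double is defective, restore both genes, with an empty-vector control. Maintain selection, because plasmids can be lost quickly.

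Claim a requirement if the double shares the defect and is rescued. If it matches the parent, record the system as dispensable under these conditions.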